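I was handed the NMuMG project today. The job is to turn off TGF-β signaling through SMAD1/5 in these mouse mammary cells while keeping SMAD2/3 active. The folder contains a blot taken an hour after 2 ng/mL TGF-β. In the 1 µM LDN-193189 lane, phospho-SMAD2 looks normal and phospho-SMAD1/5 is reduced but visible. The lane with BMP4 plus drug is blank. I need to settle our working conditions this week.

That blank BMP4 lane beside a surviving TGF-β band is what matters. I have no reason to replace the drug or dismiss ACVR1, because this is how LDN-193189 behaves with TGF-β. Perhaps the inhibited receptor still serves as a landing site where TGFBR1 can reach SMAD1/5. I will treat that as a hypothesis.

What I need is a light touch on TGFBR1 as well, since SMAD1/5 drops out before SMAD2 does. I will keep LDN-193189 where it is and try SB-431542 on top at 0.125 and 0.25 µM. Our standard 10 µM would take out both arms, so it gets only a control lane. I also need lanes for no ligand, vehicle, and each single drug, all harvested at the peak.

After normalizing, I will work out (inhibited − unstimulated) / (TGF-β alone − unstimulated) for both bands. I want the smallest addition that leaves no induced phospho-SMAD1/5 and almost all the phospho-SMAD2. Then I will check that ID1 and ID3 induction has fallen. If JUNB suffers too, I have overshot.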